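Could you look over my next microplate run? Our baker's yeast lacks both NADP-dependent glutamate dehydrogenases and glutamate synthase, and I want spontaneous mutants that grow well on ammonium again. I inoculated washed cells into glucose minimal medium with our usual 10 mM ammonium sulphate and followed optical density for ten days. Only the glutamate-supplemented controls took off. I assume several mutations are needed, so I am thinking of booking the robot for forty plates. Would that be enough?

Use one plate for an ammonium gradient before you book anything. Your recipe suits the enzymes you removed. A stand-in, perhaps the catabolic glutamate dehydrogenase working in reverse, may need several times more ammonium, so useful mutants could already be sitting in wells that look blank. Forty plates of the same medium would hide them too.

1. Set up 10, 25, 50, 100 and 150 mM ammonium sulphate at equal pH. Include wild-type wells, and extend or trim the series to what they tolerate.
2. Add equal inocula of washed mutant cells to replicate wells, limit evaporation, and read for ten days again.
3. Include wells with 10 mM ammonium sulphate and enough sorbitol to match the highest osmolarity.
4. Purify and sequence both early and late growers, checking read depth for amplifications.
5. Rebuild the mutations and measure growth rate across the gradient. Then repeat the selection with the suspected route deleted.

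The evidence for this approach comes from one bacterial bypass, so the gradient is also your test of whether it holds in yeast. If nothing grows, report the range tested and then scale up.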